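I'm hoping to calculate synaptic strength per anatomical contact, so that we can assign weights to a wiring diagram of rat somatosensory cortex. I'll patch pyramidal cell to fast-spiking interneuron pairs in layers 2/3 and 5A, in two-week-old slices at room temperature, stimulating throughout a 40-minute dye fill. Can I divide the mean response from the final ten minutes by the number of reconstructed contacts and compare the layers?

That would inflate your layer 5A weights nearly twofold. In rat somatosensory slices, those pairs strengthen over 20–30 minutes of recording because the patched pyramidal cell releases more transmitter, which also lowers the second response relative to the first. Layer 2/3 pairs generally stay put, so you would manufacture a layer difference even with equal filling times.

Plot your untreated responses against time to see the growth, and reserve the plateau for any pharmacology. For the diagram, use the first ten minutes after pyramidal break-in in both layers, and divide those means by your contact counts.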